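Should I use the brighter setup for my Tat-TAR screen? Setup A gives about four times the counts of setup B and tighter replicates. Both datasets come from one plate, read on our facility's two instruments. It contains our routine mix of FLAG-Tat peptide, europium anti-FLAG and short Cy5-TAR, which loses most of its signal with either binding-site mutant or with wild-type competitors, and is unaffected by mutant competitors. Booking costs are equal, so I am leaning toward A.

The deciding detail is that both readings come from the same wells. The molecular complexes are identical, so the extra counts reflect the instruments. Go ahead with A.

Brightness becomes misleading when you gain it by changing the reagents. Switching Tat-TAR detection to biotin-streptavidin, or lengthening the RNA, can add signal that does not depend on the bulge and that hides inhibitors. Changing readers cannot create those complexes, and your mix already responds properly to mutants and competitors.

Finish with ordinary instrument setup. Check that neither channel saturates the detector, and divide emission at 665 nm by emission at 615 nm for each well. From the uninhibited and competitor wells already on your plate, calculate Z′ = 1 − 3(SD₁ + SD₂)/|mean₁ − mean₂|. You want a value above 0.5, and A's tighter replicates should help. Then fix the delay, integration time and flash count for the whole screen, and include those two controls on every plate. You have no reason to redesign the reagents.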